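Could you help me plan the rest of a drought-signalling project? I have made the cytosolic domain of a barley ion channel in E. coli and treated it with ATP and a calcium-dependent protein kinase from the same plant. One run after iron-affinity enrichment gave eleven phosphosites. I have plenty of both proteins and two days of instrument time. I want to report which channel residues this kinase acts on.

Spend much of that time on the channel domain without kinase. Protein from E. coli can give convincing phosphosites by itself, and search scores say nothing about their origin. They may make up half a list, although evidence is limited and laboratories disagree, so measure this for your batch.

1. Set up at least three reactions with kinase and three without, using the same substrate batch, ATP and calcium buffer. This matters most. Background sites flicker between runs, and a single control can easily miss them.

2. Spike equal amounts of β-casein into every tube. Digest, enrich, measure and search all samples identically. Inject controls first, or put blanks between runs.

3. Count how often each site is detected in each condition, pooling all peptides that cover it.

4. Extract each phosphopeptide's peak area from every run, even where it was not identified, and normalise to the β-casein. Compare the kinase-to-control ratio with the scatter between replicates.

5. Call a site kinase-dependent if it is reproducibly present with kinase and absent from controls. If it occurs in controls but seems increased, treat it as possible until quantification confirms the rise. Do not attribute unchanged sites. Print the control results beside each one.

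6. Test the important residues by comparing radiolabelled ATP incorporation into wild-type and alanine-substituted domain, which counts only new phosphate. Include substrate-only and kinase-only reactions. An inactive kinase preparation tests for contaminating activity, while leaving out ATP shows whether background predates the incubation.

7. Inspect sequence coverage. Real targets can be missed even with a second protease, so test poorly covered regions independently, for example by immunoblot.

This will give you targets in vitro. Naming a preferred site requires occupancy measurements, and a claim about drought-stressed barley requires evidence from the plant.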